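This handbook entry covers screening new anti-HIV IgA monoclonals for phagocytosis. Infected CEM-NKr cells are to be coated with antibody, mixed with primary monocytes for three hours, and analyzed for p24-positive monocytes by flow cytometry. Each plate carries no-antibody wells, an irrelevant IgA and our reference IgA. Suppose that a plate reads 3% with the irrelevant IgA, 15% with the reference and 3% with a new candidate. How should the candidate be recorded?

Rejecting this plate over its targets would discard a valid result. Infected CEM-NKr cells can hide antibody activity with primary monocytes, but labs' results vary, and your reference wells already supply the necessary check.

1. Gate on the no-antibody wells, which define p24-negative monocytes.
2. Subtract the irrelevant IgA value to remove nonspecific uptake. The reference gives 12 percentage points, so these targets support a signal.
3. Treat the candidate identically, since it shares those cells. Record no detectable activity at the tested concentration, and continue screening with CEM-NKr.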